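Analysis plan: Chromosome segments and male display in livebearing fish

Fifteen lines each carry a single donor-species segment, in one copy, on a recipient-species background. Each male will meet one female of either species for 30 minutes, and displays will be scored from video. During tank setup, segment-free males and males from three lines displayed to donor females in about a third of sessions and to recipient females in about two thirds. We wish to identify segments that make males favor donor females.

Choice of targets. We will use females of the two pure species. That design fails when males reject donor females so firmly that a segment can alter preference and still leave courtship at zero, in which case an intermediate target such as F1 females is needed. Our males already display to donor females in about a third of sessions. A change in either direction is measurable, and no hybrid females will be bred.

1. Assay check. We will confirm that donor-species males favor donor females in these tanks, showing that the assay captures the species difference.

2. Allocation. Males from each line will be randomized equally between the two targets and tested once. Lines and targets will be balanced across days and tanks.

3. Sample size. We will test roughly 80 males per target per line. After correction for fifteen lines, this gives about 80% power for a difference approaching 30 percentage points. Smaller effects may be missed.

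4. Outcome. A scorer unaware of the line will count a male as courting if he displays in at least three of the 30 minutes.

5. Estimate. For every line, we will report both fractions and their difference, donor minus recipient, with a confidence interval.

6. Test. The two targets will be compared within each line by Fisher's exact test, with Holm correction at 0.05. A significant positive difference defines a candidate. The remaining lines will serve as the reference, and reduced display toward both targets will not count as changed preference.

7. Confirmation. Candidates will be retested with new broods and, where available, overlapping segments.

8. Limits. Because segments are present in one copy, recessive donor alleles can go undetected. A negative result will not be reported as excluding a region.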